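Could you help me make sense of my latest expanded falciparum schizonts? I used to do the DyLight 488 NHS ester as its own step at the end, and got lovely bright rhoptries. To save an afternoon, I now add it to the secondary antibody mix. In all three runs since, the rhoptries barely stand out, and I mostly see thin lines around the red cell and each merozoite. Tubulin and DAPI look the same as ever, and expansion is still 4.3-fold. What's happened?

Most likely, BSA in your secondary mix has changed what the dye shows. In plain PBS, DyLight 488 NHS ester highlights protein-dense structures such as rhoptries. In 3% BSA, it outlines the red cell membrane, parasite plasma membrane and nuclear envelope. The mechanism is unknown, so don't treat the lines as lipid-specific. Unchanged tubulin, DAPI and expansion suggest the gels themselves are fine.

- If the mix contains BSA, serum, Tris or glycine, switch to plain PBS. You can still save the afternoon by combining secondaries, DAPI and NHS ester at about 10 µg/ml for 2.5 hours. Add the dye just before use, since it hydrolyses in water.
- Keep your blocking step, since what matters is BSA in the dye solution itself. Wash three times for 10 minutes after the primary to limit carryover.
- If you already use plain PBS, the stock may have picked up moisture. Try a fresh aliquot in anhydrous DMSO, warmed before opening.

To tell these apart, cut one gel into three and compare your current mix, the PBS mix and your old separate step, using identical imaging settings. Bright rhoptries in the last two implicate the diluent, while three poor pieces point to the stock. If only the separate step works, go back to it.

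Your three existing runs are still useful for cell boundaries. To try recovering the rhoptries, wash a spare piece in PBS, stain with fresh NHS ester in plain PBS and re-expand, though the outlines may persist. If you want both patterns in future, stain separate pieces and record the diluent with each image.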